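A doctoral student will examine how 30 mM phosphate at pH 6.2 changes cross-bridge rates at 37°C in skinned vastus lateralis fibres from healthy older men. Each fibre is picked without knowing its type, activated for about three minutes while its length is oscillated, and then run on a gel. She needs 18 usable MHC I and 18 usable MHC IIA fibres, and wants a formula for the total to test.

Expected yield equals fibres tested × type share × survival, so the total is 18/(share × survival).

Assuming most fast fibres fail at 37°C inflates this, because their fragility appears protocol-dependent. Fix the ends with glutaraldehyde, activate first at 15°C, and oscillate by just 0.05% of length. Survival is then about 0.95 for both types, without cooler testing.

The scarcer MHC I fibres therefore set the total at 18/(0.35 × 0.95), or 55. This survival estimate is provisional, so verify it on early fibres, rejecting poor fits and tension losses exceeding 10%.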